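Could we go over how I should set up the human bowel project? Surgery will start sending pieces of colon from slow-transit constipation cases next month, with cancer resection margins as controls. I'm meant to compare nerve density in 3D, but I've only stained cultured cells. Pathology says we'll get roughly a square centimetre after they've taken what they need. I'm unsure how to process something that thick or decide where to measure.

I'd clear full-thickness slices about 0.5 to 1 mm thick and image them by confocal, since they stain much more evenly than an intact block. Practise on spare control tissue first.

1. Agree collection with pathology. Confirm consent and ethics cover, and request the same colonic region, between the taeniae, with controls ideally at least 5 cm from tumour and unobstructed. Record age, sex, opioids, laxatives, prior cancer treatment and time to fixation.

2. Pin the fresh tissue flat with minimal stretch, noting its orientation. Fix in 4% paraformaldehyde for about 24 hours at 4 °C, then store cold in PBS with 0.02% azide.

3. Slice along the circular muscle, keeping half the specimen in reserve.

4. Follow iDISCO+, including peroxide bleaching. Use PGP9.5 or beta III tubulin in far red for fibres and HuC/D in red for cell bodies. Check methanol compatibility on cryosections first. Start around 1:200 to 1:500, allowing five to seven days each for primary and secondary at 37 °C. Include a no-primary control, because lipofuscin can mimic staining.

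5. Check that your objective has enough working distance, and use a sealed, solvent-resistant chamber for DBE. If the centre is dim, cut across it and image the cut face. A core that stays dim means poor antibody penetration, so slice thinner.

6. Make fibre length per volume of circular muscle your primary outcome, since those nerves control contraction. Take about five systematically spaced stacks from each of three slices, at roughly 0.5 by 0.5 by 2 microns. Also record muscle thickness, because thickening dilutes density, and count myenteric neurons separately.

7. Process cases and controls together, analyse blind and report one value per patient. Controls will probably be older, so match ages where possible.

If clearing proves troublesome, 50 to 100 micron floating sections still give useful 3D fibre measurements and are closer to the staining you know. If neuron loss becomes the main question, dissected myenteric whole mounts sample ganglia better.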